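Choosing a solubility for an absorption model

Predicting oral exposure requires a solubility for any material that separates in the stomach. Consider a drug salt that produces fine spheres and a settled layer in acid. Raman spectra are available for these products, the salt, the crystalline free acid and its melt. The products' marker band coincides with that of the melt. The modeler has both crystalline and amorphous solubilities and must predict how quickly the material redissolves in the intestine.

The choice depends on whether the material is still disordered when it leaves the stomach. An unmeasured polymorph may share the melt's marker and inherit the droplets' shape. Assigning it the amorphous solubility would overstate redissolution. The frequency of this error is not established, so each compound needs checking.

Sample the dissolving surface, suspension and sediment separately across the gastric residence time, recording pH. Immediately test each wet sample for order by diffraction or by polarized microscopy with stage rotation. Also compare entire Raman spectra, including 2850–3100 cm⁻¹, with the references, averaging about five orientations for the crystal. Confirm suspected polymorphs by powder diffraction in replicate runs, recognizing that drying may change the form.

Use the amorphous solubility only where the full spectrum matches the melt and no order is detected. If a new form appears, measure its solubility and time of onset, since neither existing value describes it. Pending those measurements, run the model with both values and label the predictions provisional.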